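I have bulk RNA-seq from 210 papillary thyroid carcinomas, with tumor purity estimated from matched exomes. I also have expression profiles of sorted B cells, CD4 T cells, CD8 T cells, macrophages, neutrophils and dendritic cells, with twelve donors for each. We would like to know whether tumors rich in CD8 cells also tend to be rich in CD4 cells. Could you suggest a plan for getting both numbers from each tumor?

The usual approach is to trim the highest genes from the references, fit once by nonnegative least squares, and interpret the coefficients. Its flaw is that a gene can be moderate in the references yet enormous in tumors. A tenfold larger residual counts a hundredfold, so that gene pushes the shared T cell signal toward whichever subset fits it better. CD4 and CD8 can then appear to exclude each other.

Set up the fit as follows.

1. Keep immune signature genes that fall with purity (r ≤ -0.2, P ≤ 0.05).
2. Batch-correct tumors and references together, and build a median profile for each cell type. Keep only one of any types correlated at 0.9 or above.
3. Drop every gene in any reference's top 1% of signature expression.
4. For each tumor, minimize Σ_g (Y_g − Σ_c f_c X_gc)² with f_c ≥ 0. Here Y and X are linear-scale tumor and reference expression, g is a gene, and c is a cell type.

The next steps matter most for your question.

5. Calculate Pearson's r between CD4 and CD8 across tumors. Suspect an artifact at -0.3 or below.
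6. If flagged, find each tumor's most expressed remaining signature gene. Remove the union of these genes from all tumors and the reference, then refit.
7. Repeat until r exceeds -0.3, and use those estimates.

Report the removed genes and the first and last correlations. Confirm that few genes were lost and that markers separating the subsets remain. If the anticorrelation persists or the markers run out, report combined T cells.

The cutoff is a heuristic, and the stopping rule selects the final correlation, so that number cannot tell you whether the subsets occur together. Stain some tumors for both to settle that. If staining confirms an inverse relationship, do not prune it away.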